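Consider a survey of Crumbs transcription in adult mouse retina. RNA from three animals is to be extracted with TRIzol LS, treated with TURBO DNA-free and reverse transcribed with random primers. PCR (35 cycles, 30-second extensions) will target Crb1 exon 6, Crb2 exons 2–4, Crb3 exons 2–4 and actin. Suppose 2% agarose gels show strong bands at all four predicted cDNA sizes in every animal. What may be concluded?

Let's ask what besides RNA could give these bands. The Crb2 and Crb3 products cross introns, so genomic DNA would give larger products or none. Crb1 is amplified within one exon, so its genomic and cDNA products would match.

How much DNA would survive? TRIzol LS partitions most away, and TURBO DNase digests nearly all the remainder. As a rough estimate, 1% contamination of 50 ng RNA is under 200 genome copies, and digestion leaves a few at most. After 35 cycles we might see a faint band, but strong bands in every animal are much better explained by Crb1 RNA, which is expected in retina. Reagent contamination would require matching mouse templates or old amplicons, and nothing here suggests it.

Could the handling mislead us otherwise? Carried-over phenol or DNase inactivation reagent inhibits enzymes, which would weaken bands and cannot create them.

We can reasonably conclude that all three genes are transcribed in these retinal samples, with spliced RNA shown for Crb2 and Crb3. A no-reverse-transcriptase lane and a water lane would formally confirm the reading, particularly for Crb1. These endpoint bands do not tell us relative abundance, full isoform structure, cell type or protein expression.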